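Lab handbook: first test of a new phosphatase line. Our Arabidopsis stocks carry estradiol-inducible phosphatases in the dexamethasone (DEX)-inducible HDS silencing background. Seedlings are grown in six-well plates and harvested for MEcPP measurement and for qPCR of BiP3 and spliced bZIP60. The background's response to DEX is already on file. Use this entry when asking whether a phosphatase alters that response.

1. Give both parent and phosphatase line DEX, with and without estradiol. Estradiol can dampen these markers without any XVE construct, so one line alone can mislead.
2. If wells are scarce, sacrifice unstressed baselines first. Normal silencing and MEcPP cannot exclude this dampening, whereas the doubly treated parent reveals it.
3. Calculate Ct(reference) − Ct(marker), then subtract the parent's mean change with estradiol from the phosphatase line's. The remainder estimates the phosphatase's log2 effect.
4. Record the parent's change every run, because evidence on its size is sparse.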